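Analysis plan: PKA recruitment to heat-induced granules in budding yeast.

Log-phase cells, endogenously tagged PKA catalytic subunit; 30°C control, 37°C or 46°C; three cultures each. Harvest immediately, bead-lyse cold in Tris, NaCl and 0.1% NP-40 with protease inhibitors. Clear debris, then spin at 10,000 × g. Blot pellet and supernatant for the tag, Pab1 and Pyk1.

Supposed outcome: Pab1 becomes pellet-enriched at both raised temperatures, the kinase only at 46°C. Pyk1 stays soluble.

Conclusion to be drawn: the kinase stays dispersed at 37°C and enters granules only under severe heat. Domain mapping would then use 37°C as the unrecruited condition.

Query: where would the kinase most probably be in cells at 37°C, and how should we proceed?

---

The pellet reports what remains sedimentable after lysis, so I need to ask whether a granule-bound kinase would survive the trip. Endogenous tagging makes overexpression artefacts unlikely, immediate harvest limits recovery, and soluble Pyk1 argues against wholesale aggregation or trapped intact cells. Losses in the clearing spin are possible, although the 46°C result shows that at least some assemblies get through.

The buffer concerns me more. Besides extracting protein, it dilutes the cytoplasm enormously, while salt, detergent and chilling alter the weak interactions that hold clients in condensates. Assemblies formed at 46°C tend to be solid enough to withstand this. Those formed at 37°C are likely to be smaller and more reversible, and a loosely bound kinase could wash out within minutes.

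Does Pab1 control for that? It shows that Pab1 assemblies survive, but Pab1 self-associates on heating and can remain sedimentable after its partners have left. Its enrichment at 37°C shows that condensation has already begun, without showing that the kinase would be retained. A dispersed kinase and a weakly recruited one would therefore give the same blot. Since yeast PKA catalytic subunits can enter RNA granules under other stresses, weak recruitment is a realistic possibility.

My best guess is that at 37°C some of the kinase is already in labile cytoplasmic granules that release it during lysis, alongside a diffuse pool. I consider that somewhat more likely than complete dispersal, and it may depend on the Tpk isoform. I am much surer that this fractionation cannot distinguish the two.

Before mapping domains, I would image the endogenous kinase with a monomeric fluorescent tag and a Pab1 marker in live cells held at each temperature. Unless that shows no recruitment at 37°C, I would use 30°C as the unrecruited condition and interpret the 46°C pellet as extraction-resistant association.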